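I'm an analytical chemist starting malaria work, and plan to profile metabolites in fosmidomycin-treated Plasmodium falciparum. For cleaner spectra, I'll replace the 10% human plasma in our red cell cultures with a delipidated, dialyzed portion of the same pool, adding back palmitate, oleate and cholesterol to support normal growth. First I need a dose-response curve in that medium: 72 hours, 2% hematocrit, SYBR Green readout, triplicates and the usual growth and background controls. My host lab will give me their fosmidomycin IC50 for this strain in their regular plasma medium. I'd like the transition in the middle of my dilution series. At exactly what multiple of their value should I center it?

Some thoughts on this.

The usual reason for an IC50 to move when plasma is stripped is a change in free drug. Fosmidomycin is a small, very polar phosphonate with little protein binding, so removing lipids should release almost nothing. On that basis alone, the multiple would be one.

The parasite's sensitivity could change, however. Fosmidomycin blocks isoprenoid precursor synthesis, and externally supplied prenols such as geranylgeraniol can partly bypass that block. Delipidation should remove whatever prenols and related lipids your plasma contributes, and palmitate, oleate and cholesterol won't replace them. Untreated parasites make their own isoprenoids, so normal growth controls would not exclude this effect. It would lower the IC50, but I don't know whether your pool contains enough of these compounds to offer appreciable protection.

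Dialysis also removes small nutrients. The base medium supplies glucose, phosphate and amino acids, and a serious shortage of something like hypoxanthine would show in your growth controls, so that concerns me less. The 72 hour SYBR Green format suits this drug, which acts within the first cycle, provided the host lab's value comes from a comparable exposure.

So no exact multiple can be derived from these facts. They do give a direction, though, and centering on the old value would ignore it. You are removing a possible bypass and restoring nothing that substitutes for it, so the center belongs lower.

For how much lower, I have to rely on what has been measured in such cultures. Even 10% plasma blunts fosmidomycin, and delipidation lowers the IC50 roughly threefold despite added fatty acids and cholesterol. Prenol salvage is the supported explanation, while geranylgeraniol is only the likeliest molecule responsible. The size rests on limited evidence and may differ with your pool and strain. Nor should you call the new medium prenol-free when interpreting metabolites, since incomplete extraction or the red cells may leave a supply.

Center the series at one third of your host lab's IC50. Use nine twofold steps, from 1/48 to 16/3 times their value, and run whole plasma from the same pool alongside to measure your own shift. Once both plateaus appear, take the profiling dose from the delipidated curve.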